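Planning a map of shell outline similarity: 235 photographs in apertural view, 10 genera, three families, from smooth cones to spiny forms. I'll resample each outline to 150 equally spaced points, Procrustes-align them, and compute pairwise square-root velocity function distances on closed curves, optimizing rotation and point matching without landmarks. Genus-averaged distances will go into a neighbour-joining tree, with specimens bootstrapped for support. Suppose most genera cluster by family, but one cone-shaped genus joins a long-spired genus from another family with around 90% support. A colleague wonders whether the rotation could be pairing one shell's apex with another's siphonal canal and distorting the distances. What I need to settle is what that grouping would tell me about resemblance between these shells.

Your distance finds the best match over rotations and point correspondences, with no knowledge of which end is the apex. The initial Procrustes alignment won't constrain that, because the later optimization can undo it.

Your colleague's concern matters only if an inverted match beats the anatomical one, and this pair is especially likely to allow that. A cone is broad near its low spire and tapers towards the anterior canal, whereas a long-spired shell is broad near its aperture and tapers towards the apex. Upright, they taper in opposite directions. Turn one through 180 degrees and both become elongated wedges, with elastic matching absorbing some of the remaining differences. The reduction in distance could easily be enough to change neighbours in the tree.

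The 90% support offers no protection, since nearly every specimen would flip in the same way and resampling would reproduce it. Nor does the family clustering elsewhere, because similarly built shells already match best upright.

I would read the grouping as most likely showing similar silhouettes when one shell is upside down, with the cone's canal end matched to the other's apex. It would not establish resemblance between corresponding parts, or convergence. Inspect the fitted rotations and point matches for those genus pairs, looking for angles near 180 degrees. Then recompute with every shell apex-up, outlines starting at the apex, and rotation fixed or tightly limited, ideally anchoring the anterior tip too. I expect the pair to separate, but if it persists, you have evidence of anatomically comparable outlines.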